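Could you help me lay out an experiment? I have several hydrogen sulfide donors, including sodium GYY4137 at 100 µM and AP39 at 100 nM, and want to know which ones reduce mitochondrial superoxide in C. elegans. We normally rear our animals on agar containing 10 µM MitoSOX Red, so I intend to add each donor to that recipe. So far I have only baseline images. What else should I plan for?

Plan to keep GYY4137 off the dye plates. It can quench MitoSOX there, producing nearly dark animals that would make it seem your best donor. AP39 appears compatible at your much lower dose, but the evidence on both is thin, so screen every compound yourself.

Do that screen with no animals present. For each donor, make four seeded plates: vehicle only (V), compound only (C), dye with vehicle (DV), and dye with compound (DC). Follow your planned order of addition and incubation time, then inspect color and fluorescence. Also assemble the four mixtures in buffer with xanthine and xanthine oxidase, which supply superoxide to brighten the otherwise faint probe. Compute (DC − C) / (DV − V). Any donor falling short of one by more than replicate scatter fails. Unstained and oxidant-only controls cannot replace this test.

Donors that pass may share plates with dye from L1. For GYY4137 and any that fail, pilot the following sequence, which is logical but not yet validated.

1. Rear synchronized L1s to young adulthood at 20°C with donor or vehicle and no probe.
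2. Make one batch of donor-free staining plates at 10 µM MitoSOX, counting the whole agar volume. Never combine the two stocks.
3. Give the animals three M9 washes and stain them in the dark. Choose the briefest exposure that lifts vehicle animals clearly above autofluorescence, as the donor's effect may wear off.
4. Let them clear intestinal dye for one hour on seeded plates with neither reagent.
5. Hold microscope settings constant and measure the terminal pharyngeal bulb in unprocessed images.

Add a group that meets the donor only briefly before the washes. Dimming there suggests carryover, though normal staining leaves interference by absorbed donor possible. Track membrane potential too, since depolarized mitochondria accumulate less probe. Distrust any reading near background, and confirm decreases with an independent redox measurement.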